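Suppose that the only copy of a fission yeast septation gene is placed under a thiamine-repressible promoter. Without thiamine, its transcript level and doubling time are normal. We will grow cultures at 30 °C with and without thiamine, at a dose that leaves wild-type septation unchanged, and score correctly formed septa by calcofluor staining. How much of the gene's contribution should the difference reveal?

The usual worry is that thiamine itself disturbs septation, but this dose leaves wild type alone. More important is that the reference group has already undergone an intervention. Whenever a control moves the outcome in the same direction as the treatment, their shared effect vanishes on subtraction. Psychologists meet this when inducing feelings of detachment: control volunteers watching a nature video alone in dim light also become detached, making the induction look weak.

Here the reference cells have lost their native promoter. If that already spoils some septa, expect the difference to understate the gene's contribution, perhaps badly. Whether it does so in this strain has to be measured.

A promoter-replacement strain can be a partial loss-of-function mutant before repression, despite normal transcript and growth. Integrate a copy of the gene with its own promoter and terminator, starting with about 1 kb of each flank. Score septa in this add-back, the conditional strain and the wild-type parent, with and without thiamine. If untreated cells fall short of the parent and the add-back restores them, count that shortfall as part of the gene's effect, and report the total as repressed over wild type.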